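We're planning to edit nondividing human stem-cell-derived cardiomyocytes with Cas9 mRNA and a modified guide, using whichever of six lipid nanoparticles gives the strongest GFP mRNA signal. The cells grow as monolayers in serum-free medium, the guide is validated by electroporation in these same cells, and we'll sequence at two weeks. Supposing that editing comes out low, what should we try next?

Most people would redesign the guide, but yours already cuts in these cells.

I'd look at how the vehicle gets chosen: it wins an audition for a different job. Such a test orders candidates correctly only if switching jobs affects them all about equally. Otherwise, the one best suited to the real work may be eliminated first.

Your audition involves a single short mRNA, while the work involves getting a long mRNA and a small guide to act together. If you respond to poor editing by tuning only the GFP winner, you may conclude that nanoparticles can't edit cardiomyocytes while a good formulation sits among the rejects.

In human neurons, on limited evidence, even a large GFP lead can turn into an editing deficit, probably because packaging, protection or release varies with cargo. In heart cells that is a suspicion, and your next experiment should settle it by bringing back the other five formulations.

Load all six with the same Cas9 mRNA and guide at equal masses. Borrow the neuronal starting dose of 125 ng total RNA per 20,000 cells in 100 µL, include a lower one, and use three or more wells per condition. Sequence them all at two weeks, then compare mean indel fractions at matched dose alongside viability. Repeat the best with new particles and cells, however dim it looks with GFP.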